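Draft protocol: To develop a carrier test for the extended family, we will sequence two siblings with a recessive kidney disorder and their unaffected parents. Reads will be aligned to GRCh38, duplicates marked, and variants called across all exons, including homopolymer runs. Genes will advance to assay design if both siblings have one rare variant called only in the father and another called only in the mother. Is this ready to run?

Comments: The last step is a pass-or-fail test whose rejects nobody examines. Such tests describe the ordinary success, and can exclude a whole class of sound but unusual ones. Requiring tissue to turn transparent before RNA imaging, for example, would exclude usable wheat sections, which stay visible probably because their cell walls persist.

Here the excluded class is true pairs with one parental allele uncalled, most likely beside a homopolymer. The relatives could be left with no test, or with one for an irrelevant gene that happened to pass. How often this occurs is not established, but please revise the selection before running it:

1. List all genes in which the siblings share at least two rare heterozygous coding or splice-region variants, with no parental conditions.
2. Mark each variant as called in the father, the mother, both or neither. Put pairs with one from each parent first, and retain unassigned ones.
3. Inspect all four alignments at every unassigned variant, whatever the genotype quality. Treat matching parental reads as support for inheritance, and poor coverage as unresolved.
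4. Confirm both variants and their parental origins by Sanger sequencing before designing the carrier assay.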